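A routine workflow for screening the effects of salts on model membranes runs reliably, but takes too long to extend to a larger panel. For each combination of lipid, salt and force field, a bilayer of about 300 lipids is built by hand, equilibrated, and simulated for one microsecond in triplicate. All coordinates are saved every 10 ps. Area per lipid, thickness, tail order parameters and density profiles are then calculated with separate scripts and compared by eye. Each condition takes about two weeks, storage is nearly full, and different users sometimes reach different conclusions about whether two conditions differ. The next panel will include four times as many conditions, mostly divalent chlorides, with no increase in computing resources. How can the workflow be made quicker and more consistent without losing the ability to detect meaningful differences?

Shrink the bilayers and automate the comparison, but keep the triplicates, since they tell you whether a difference is real.

1. Use about 128 lipids with at least 50 waters each. This should run roughly twice as fast at the same hydration, though area estimates become noisier.
2. Use hydrogen mass repartitioning with a 4 fs step where validated for the force field, gaining nearly another twofold.
3. Script the building from equilibrated bilayers, and share salt-free controls.
4. Save compressed coordinates every 100 ps, cutting storage tenfold. Thin the old trajectories too.
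5. Run one analysis pipeline that treats each replica as one observation. Agree on meaningful differences beforehand, such as 0.01 nm² in area, and report confidence intervals adjusted for multiple comparisons. Call conditions equivalent only when the interval lies within that margin, and extend inconclusive cases to a preset limit.
6. Compare bound ions per lipid against free salt concentration. For calcium on PC, NBFIX and charge-scaled models can give similar density profiles despite very different binding, because hydrated and bound ions can sit at the same depth. Count each cation once if it contacts any lipid oxygen, using the first minimum of each ion's radial distribution function as the cutoff (about 0.325 nm for calcium).
7. Set run lengths by truncating existing trajectories and seeing when the conclusions stabilize. Monovalent salts may need only 300 ns, but divalent binding can take the full microsecond or longer, especially for magnesium. Check that ions both bind and leave.

Before switching, repeat one known small difference and one null result with the new protocol. If throughput still falls short, screen with the best-validated force field and use the others only to confirm key findings.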